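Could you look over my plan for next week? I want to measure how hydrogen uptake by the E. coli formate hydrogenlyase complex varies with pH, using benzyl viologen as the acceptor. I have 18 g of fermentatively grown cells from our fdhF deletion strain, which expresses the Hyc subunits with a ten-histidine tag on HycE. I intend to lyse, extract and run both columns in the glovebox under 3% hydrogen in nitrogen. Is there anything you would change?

Go ahead in the glovebox. A hydrogen atmosphere becomes a problem when you need the loosely attached formate dehydrogenase, FdhF, because almost all of it is lost during purification. Work on its contacts is therefore done in air. Your strain makes no FdhF, so there is none to lose, and hydrogen uptake with benzyl viologen does not require it. Air would only damage the [NiFe] site and cost you most of your activity. Keep the buffers degassed, purify anaerobically as planned, and run the pH series on fresh protein without exposing it to oxygen.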